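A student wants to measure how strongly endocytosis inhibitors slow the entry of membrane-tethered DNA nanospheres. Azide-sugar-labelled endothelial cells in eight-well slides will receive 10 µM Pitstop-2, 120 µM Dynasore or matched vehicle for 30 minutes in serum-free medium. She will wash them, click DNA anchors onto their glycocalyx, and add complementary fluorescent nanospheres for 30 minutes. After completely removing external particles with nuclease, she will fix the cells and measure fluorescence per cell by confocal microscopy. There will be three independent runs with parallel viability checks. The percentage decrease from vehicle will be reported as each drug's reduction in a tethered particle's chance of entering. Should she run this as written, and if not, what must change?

If I follow a treated well and a vehicle well from start to finish, they differ in drug exposure for thirty minutes, and then both are washed. Anchor attachment and the whole uptake period follow without inhibitor. Dynasore and Pitstop-2 are both reversible, with recovery possible within tens of minutes, so she could be measuring largely recovered cells. Three runs would reproduce that underestimate faithfully.

I also need the wells to carry equal numbers of tethered particles, because internal fluorescence reflects the number tethered multiplied by the chance of entry. Here the drugs act before the anchors go on. Altering membrane traffic could change how much azide-labelled glycan is exposed, and hence how many particles bind. Extra binding would mask inhibition, while reduced binding would mimic it. I don't know that this happens, but nuclease removes the evidence in every well, so her design cannot tell.

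Attaching the anchors before treatment would help, although anchors could then be internalised at different rates during pretreatment. What her claim really needs is the denominator. Sister wells, washed free of unbound particles but spared the nuclease, give total associated fluorescence, from which she can calculate the fraction that entered.

Other worries seem smaller. Surface particles won't be counted as internal, given complete removal. Serum-free medium avoids drug sequestration, and vehicle cells experience the same starvation. Viability checks cover gross toxicity. Both drugs have off-target effects, but she is reporting each drug's effect without assigning a pathway.

I would make two changes before she runs it. She should keep each drug or vehicle present, serum-free, through washing, anchoring and uptake, since I am confident washout risks substantial recovery. She should also include washed, nuclease-free sister wells for every condition, and calculate the percentage decrease from the ratio of internal to total fluorescence. Unequal tethering is only a risk, but her per-particle claim depends on accounting for it.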